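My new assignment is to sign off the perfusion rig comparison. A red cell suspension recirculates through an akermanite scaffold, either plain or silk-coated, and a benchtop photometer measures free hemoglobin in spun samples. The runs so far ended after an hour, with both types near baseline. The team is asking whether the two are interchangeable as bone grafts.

The same liquid keeps passing over a dissolving ceramic, so chemical changes accumulate. An early tie could become a wide gap overnight.

I'll run equally loaded loops for 1 and 24 hours. Each duration needs a scaffold-free loop to capture pump damage and aging, a water-lysed reference, and cell-free blanks. From blank-corrected hemoglobin at each time, lysis (%) = 100 × (scaffold loop − scaffold-free loop)/(lysed reference − scaffold-free loop).

I'll report both and base my comparison on the full day. Evidence for delayed lysis is slim, so these runs are my check.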